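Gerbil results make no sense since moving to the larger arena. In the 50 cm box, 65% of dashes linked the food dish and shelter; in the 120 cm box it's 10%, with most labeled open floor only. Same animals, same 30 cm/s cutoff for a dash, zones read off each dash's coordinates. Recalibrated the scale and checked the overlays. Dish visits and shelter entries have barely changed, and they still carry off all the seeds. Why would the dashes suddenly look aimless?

Most likely the trips are unchanged, but your dashes capture only their fast middle. A dash starts when the gerbil exceeds 30 cm/s and ends when it drops below that. In the small box, those points probably fell inside the dish and shelter zones. With more room, it can speed up and brake on open floor, or pause and split one trip into several dashes.

To check, plot about 20 open floor dashes with one to two seconds of track on either side. If the extended paths join dish and shelter, that's your answer.

The fix is to define a trip as leaving one zone and entering the other, then assign each dash to the trip containing it. If your software can't do that, label dashes by the last zone visited and the next entered, starting with a two second limit. Longer windows touch more zones by chance, so check that the result holds at half and double that. Rerun both arenas with the same rule, and leave the speed cutoff alone. Keep measuring speed and duration on the dashes themselves.

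If the extended paths really do go elsewhere, look for stops along the walls, since the gerbils may now be carrying seeds home by a more sheltered route.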